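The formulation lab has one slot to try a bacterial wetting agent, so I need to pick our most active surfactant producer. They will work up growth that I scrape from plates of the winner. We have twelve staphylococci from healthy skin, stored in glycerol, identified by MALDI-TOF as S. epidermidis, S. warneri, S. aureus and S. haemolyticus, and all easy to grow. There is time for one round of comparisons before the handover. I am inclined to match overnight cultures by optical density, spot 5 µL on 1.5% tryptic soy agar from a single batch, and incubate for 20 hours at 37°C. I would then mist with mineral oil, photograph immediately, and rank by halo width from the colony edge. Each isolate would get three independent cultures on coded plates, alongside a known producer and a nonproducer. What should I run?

The formulation lab will receive scraped growth, but an oil halo measures surfactant that has left the colony and traveled across the agar. Those could rank my isolates differently. Staphylococcal surface activity probably comes mainly from phenol-soluble modulins, peptides that vary in hydrophobicity and tendency to aggregate. An isolate making a mobile mixture could give a wide halo, while one with abundant, poorly spreading material could give a narrow halo and still be the better harvest. I cannot tell how often the order would reverse, but one round leaves no chance to correct it.

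Matched inocula, one agar batch and immediate photographs would handle most technical variation, and measuring from the edge partly allows for colony size. Coding and controls would make the halos credible, but they would still describe material I leave behind. Broth supernatants would be no better, since production can change between liquid and plates. I need to test the scrapings themselves, with dilution to separate strong producers that would all look alike undiluted.

These peptides can also damage human cells, so coming from healthy skin does not make a producer harmless. S. aureus could carry additional toxins into a crude preparation, which makes it a poor use of our only slot.

I will leave out S. aureus and rank the rest by drop collapse of scraped growth, keeping the three independent cultures, coded plates, growth conditions and both controls. I will harvest as I would for handover, suspend equal wet masses in equal volumes of water, vortex, and place twofold dilutions on an oil-coated lid. The isolate that consistently collapses drops at the greatest dilution after one minute wins, with drop diameter breaking ties. It will go over labeled with its species and as potentially cytolytic.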